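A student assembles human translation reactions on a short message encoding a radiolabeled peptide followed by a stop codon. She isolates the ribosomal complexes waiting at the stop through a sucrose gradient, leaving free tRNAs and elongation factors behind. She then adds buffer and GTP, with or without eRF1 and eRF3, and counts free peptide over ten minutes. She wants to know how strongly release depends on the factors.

**1. When can omitting release factors leave a misleadingly strong signal?**

This can happen when a complete translation mixture runs for hours and the readout is enzyme activity. Mismatched aminoacyl-tRNAs apparently decode the stop, yielding extended enzyme that may remain active. Dependence then appears as longer, RNase-resistant gel bands. Reports are inconsistent across laboratories, so anyone using such a mixture should check product size.

**2. Does that concern apply to her measurement?**

It does not, because the gradient removed the free tRNAs and elongation factors needed to continue past the stop. She also measures release directly over a few minutes. The usual comparison with and without factors is appropriate, and she needs no search for extensions.

**3. How should she analyze the counts?**

She should divide free peptide counts by total peptide counts at each time, subtract the starting fraction, and compare initial rates across independent reactions. The sample without factors measures background release. Much faster release with eRF1 and eRF3 can be taken at face value as dependence on them.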